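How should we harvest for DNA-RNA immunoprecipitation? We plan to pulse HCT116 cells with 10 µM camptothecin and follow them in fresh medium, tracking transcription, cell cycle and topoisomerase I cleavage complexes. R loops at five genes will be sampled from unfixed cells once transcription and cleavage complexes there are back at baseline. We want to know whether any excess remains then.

The concern with any extraction is that a real association may disappear along the way. The yeast export receptor Crm1, for instance, can be recovered without its cargo in a standard buffer, for reasons still unknown.

After camptothecin, the corresponding loss requires topoisomerase still trapped on DNA when SDS arrives. Denaturation then leaves nicks, which probably let hybrids unwind and so conceal an increase. You will be sampling only after those complexes have cleared, so there is no excess of them to convert.

Use the ordinary harvest. Aspirate at your sampling time, add SDS/proteinase K buffer at room temperature and scrape, with time-matched vehicle dishes alongside.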